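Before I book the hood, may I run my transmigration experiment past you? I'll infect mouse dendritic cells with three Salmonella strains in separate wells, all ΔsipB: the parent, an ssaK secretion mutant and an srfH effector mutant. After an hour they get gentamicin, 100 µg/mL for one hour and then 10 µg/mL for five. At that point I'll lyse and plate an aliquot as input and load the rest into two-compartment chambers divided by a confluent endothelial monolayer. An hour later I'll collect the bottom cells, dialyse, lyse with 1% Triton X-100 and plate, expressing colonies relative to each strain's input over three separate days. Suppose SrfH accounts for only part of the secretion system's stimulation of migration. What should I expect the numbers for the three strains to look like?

The ssaK mutant catches my eye, because losing SPI-2 secretion can reduce intracellular survival, and you're counting bacteria as a proxy for migrating cells. But you measure each strain's input after the six hours in gentamicin, so differences up to then divide out. To mimic a migration defect, the strains would have to diverge sharply during just the chamber hour and the handling, and SPI-2 survival effects build over many hours. That shouldn't disturb the ranking.

So I'd expect the parent highest, ssaK lowest and srfH in between. With the parent set to 1, the drop to ssaK is the secretion system's whole contribution, and the smaller drop to srfH is SrfH's share. Go ahead and book the hood.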